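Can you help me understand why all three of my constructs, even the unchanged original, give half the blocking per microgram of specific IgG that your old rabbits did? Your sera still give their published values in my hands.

Most likely it's the rabbits, since your unchanged original dropped too. Blocking per microgram of specific IgG can differ twofold between cohorts given an identical vaccine, for reasons that aren't clear. Judge your variants against the original you immunized alongside them, and keep our sera as an assay control.

Do check the specific IgG measurement. The old sera vouch for your blocking assay, but if you're using their published concentrations, a twofold difference in our calibration would halve all your values. Measure old and new sera on one plate, with the same coating antigen and standard, and recalculate.

If the gap survives, it points to the cohort or something all three groups shared. Partly misfolded antigen or a new tag raises antibodies that count as specific but don't block, so check folding and requantify on native, untagged protein. A different adjuvant, fewer boosts or earlier bleeds could also lower quality. A urea avidity ELISA would help reveal that, and another boost may fix it.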